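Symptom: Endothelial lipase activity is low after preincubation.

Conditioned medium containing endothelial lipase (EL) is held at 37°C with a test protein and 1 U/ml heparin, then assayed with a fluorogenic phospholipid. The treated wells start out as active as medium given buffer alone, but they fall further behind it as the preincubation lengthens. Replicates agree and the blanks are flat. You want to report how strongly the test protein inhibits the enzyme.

The treated wells contain heparin, and the buffer control does not. At this dose and temperature, heparin can shorten the half-life of soluble EL from roughly 25 minutes to roughly 15. After half an hour, that alone resembles about 40% inhibition. Normalizing to time zero will not help, because the gap develops during incubation.

1. Prepare EL with buffer, test protein, heparin, and both additives. Match any heparin carried over from harvesting.
2. Keep the mixtures cold until starting, then sample after 0, 5, 10, 20, 30 and 60 minutes at 37°C.
3. Measure blank-subtracted linear slopes at room temperature.
4. Calculate inhibition as 1 − (activity with protein / activity without protein). Both readings must share the same incubation time and heparin concentration.

Heparin at this dose also blocks ANGPTL3, so if that is your test protein, judge its strength from the pair without added heparin. Evidence for the faster decay is limited. Confirm it in your preparation by comparing the buffer and heparin-only time courses.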